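Dear colleague,

Molecules that move alike tend to be counted as one. On blots of human brain, an antibody to a domain of amyloid precursor protein detects both the secreted and full-length forms, which run almost together. Calling that band "secreted" exaggerates secretion. It takes an antibody specific to the cut end to single out the secreted form. Whenever relatives share both a position and a signal, you need another way to divide the credit.

Now to your proposal.

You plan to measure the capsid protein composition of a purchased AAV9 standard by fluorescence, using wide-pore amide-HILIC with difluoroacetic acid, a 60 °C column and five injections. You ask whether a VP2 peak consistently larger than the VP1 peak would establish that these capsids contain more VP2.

Your column corresponds to the gel, and fluorescence is as indiscriminate as that antibody. With AAV2, running at 60 °C pushes VP1 signal into VP2, which can halve their ratio and reverse their order of abundance, even with three peaks and close replicates. Cooling to 25 °C largely separates them. For AAV9 I can only suspect the same, but you could be describing your oven's effect as biology.

Please start at 25 °C with a shallow gradient, then repeat the sample at 45 and 60 °C. If heat causes overlap, the two areas should shift oppositely while their sum stays nearly constant. Confirm the assignments by intact mass spectrometry, and believe a VP2 excess only if it survives at the temperature that resolves the pair best.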